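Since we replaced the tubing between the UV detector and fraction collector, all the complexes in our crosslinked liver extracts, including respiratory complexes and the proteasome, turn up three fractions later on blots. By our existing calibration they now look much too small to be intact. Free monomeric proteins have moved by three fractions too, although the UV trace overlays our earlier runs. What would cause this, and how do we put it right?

The new tubing has almost certainly increased the delay volume between the detector and collector. An unchanged UV trace means the separation is the same, and an equal shift for monomers and complexes means everything simply reaches the tubes later. Your complexes only look small because the old fraction calibration no longer applies.

1. Compare the old and new tubing. The extra volume should equal about three fractions. Bore matters most: a metre holds about 49 µL at 0.25 mm internal diameter, 196 µL at 0.5 mm and 785 µL at 1 mm.
2. Measure the delay by injecting vitamin B12 or dilute acetone, collecting small fractions and reading their absorbance. The volume between the detector peak and the collected peak is your true delay. If the tubing can't account for the shift, check whether the software delay or collection start was also changed.
3. Ideally, refit tubing of the original length and bore, since extra volume also mixes peaks after the detector, where the trace won't show it. Otherwise, enter the measured delay in the software. Avoid going much narrower without checking the flow cell and column pressure limits.
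4. Collect a run of size standards and blot one extract for the proteasome to confirm the correction.

You can keep the runs already collected. Subtract the added volume, about three fractions, before applying your existing calibration.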